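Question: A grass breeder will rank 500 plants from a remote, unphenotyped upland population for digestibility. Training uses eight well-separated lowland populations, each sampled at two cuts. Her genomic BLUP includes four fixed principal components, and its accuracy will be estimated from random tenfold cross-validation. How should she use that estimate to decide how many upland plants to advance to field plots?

Model answer: The size of a shortlist depends on accuracy where the model is used, yet this estimate comes from groups that it already knows. Interpolation is generally kinder than extrapolation, particularly to coefficients that nothing pulls towards zero.

The component slopes are such coefficients. If upland plants vary along an axis on which lowland plants barely differ, an unreliable slope could dominate their ranking. The breeder would trust an optimistic figure, advance too few plants, and discard good ones.

Fixed components often make little difference within an unseen population, but can occasionally cost as much as 0.4 in correlation, probably through this extrapolation. Substituting a population factor tends to bring smaller, more frequent losses. Random folds can conceal both. Since results vary between labs, she needs to check before allocating plots.

She should start with no fixed effect but the intercept, and run eight validations, each withholding one complete lowland population and scoring predictions within it. The components stay only if they give consistent gains, with the worst loss considered alongside the mean. She should size the shortlist from the chosen model's accuracies in these runs, and enlarge it if the upland plants have few links to training once the leading components are subtracted from the relationship matrix.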